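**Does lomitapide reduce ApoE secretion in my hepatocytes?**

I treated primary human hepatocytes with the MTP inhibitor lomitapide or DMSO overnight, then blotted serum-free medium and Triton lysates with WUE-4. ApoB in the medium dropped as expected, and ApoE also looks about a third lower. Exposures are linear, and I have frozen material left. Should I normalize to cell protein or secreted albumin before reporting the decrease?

**Best answer**

First establish that there is less ApoE. WUE-4 under-detects sialylated ApoE even after SDS-PAGE, and MTP inhibition can increase sialylation in primary hepatocytes. Unchanged secretion could therefore give weaker bands, whichever normalizer you choose.

1. Divide each medium and lysate, including DMSO controls, into equal aliquots before adding SDS.
2. Give one broad-specificity neuraminidase and the other buffer alone. Incubate for one hour at 37°C.
3. Blot the pairs together, with an enzyme-only lane, and recheck linearity. Upper bands should collapse downward, and extra enzyme should add no signal.
4. Sum each lane's ApoE bands and calculate G = digested / mock.
5. Multiply the mock drug/DMSO ratio by G(drug) / G(DMSO).

Normalizing to cell protein is then reasonable. Use digested values for medium versus lysate too, since secreted ApoE can be much more sialylated.

The evidence for this bias is limited to one antibody in cultured liver cells, so confirm an important result by mass spectrometry of unglycosylated peptides. Any surviving decrease could also reflect faster reuptake or degradation.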